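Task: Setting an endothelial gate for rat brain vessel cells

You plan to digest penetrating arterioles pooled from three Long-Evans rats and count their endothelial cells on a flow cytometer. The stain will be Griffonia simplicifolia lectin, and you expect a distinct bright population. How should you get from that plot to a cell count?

Likely problem: The bright cells may be smooth muscle. After Liberase TM and trypsin digestion of rat brain arterioles, with staining in EDTA buffer, this lectin labels muscle and leaves endothelium unlabelled.

Check: Labs report differing results, so co-stain your own suspension with anti-CD31 and anti-CD11b. Use single-stain controls and view live singlets, excluding CD11b-positive cells. Treat a lectin-positive, CD31-negative population as probable smooth muscle until Acta2 and Myh11 qRT-PCR confirms it.

Action: Never report lectin signal alone as endothelium in this digest. Draw the counting gate around the CD31-positive cells.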